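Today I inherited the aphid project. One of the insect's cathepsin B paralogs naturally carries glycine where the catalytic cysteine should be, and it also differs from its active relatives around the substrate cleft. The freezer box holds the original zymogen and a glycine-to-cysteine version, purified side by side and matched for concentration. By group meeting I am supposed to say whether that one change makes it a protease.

My answer has to rest on the comparison with the glycine parent. With the cleft still altered, a revived enzyme might react poorly with E-64 or DCG-04, so neither gets a veto. It might also consume itself while I wait.

I will give both proteins only minutes on pepsin beads, sampling several times, then add pepstatin, spin and read Z-Phe-Arg-AMC cleavage straight away. I will say yes if mutant rates repeatedly climb with processing and dose, the parent and pepsin-only control stay flat, and a gel shows processed parent still present.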